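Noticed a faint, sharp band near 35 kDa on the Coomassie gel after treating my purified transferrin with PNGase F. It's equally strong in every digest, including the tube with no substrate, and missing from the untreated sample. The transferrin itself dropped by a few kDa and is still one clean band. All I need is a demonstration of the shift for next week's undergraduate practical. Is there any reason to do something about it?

No, you can leave it alone. That band is almost certainly PNGase F itself, which runs at about 35 kDa. You added the same amount to every digest, so it is equally strong in each, appears without substrate and is absent from the untreated sample. Your transferrin is also behaving as it should, since removing its two N-linked glycans takes off roughly 4 kDa, and a single clean band suggests the digestion went to completion without appreciable proteolysis.

For the practical, keep the same conditions and run untreated transferrin, digested transferrin and the enzyme-only control in adjacent lanes beside a ladder. The shift is small for a protein of nearly 80 kDa, so it shows best with a modest load, around 1 to 2 µg per lane, and a good long run. If your current gel already shows it clearly, just copy that. Freeze some of this week's digest and untreated sample in loading buffer as a backup for any group whose reaction fails.

It's worth mentioning the extra band in the handout, because someone is likely to take it for the released sugars, which are far smaller and don't stain with Coomassie. Alternatively, ask the students to identify it from the enzyme-only lane, which makes a nice lesson in why we run controls.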